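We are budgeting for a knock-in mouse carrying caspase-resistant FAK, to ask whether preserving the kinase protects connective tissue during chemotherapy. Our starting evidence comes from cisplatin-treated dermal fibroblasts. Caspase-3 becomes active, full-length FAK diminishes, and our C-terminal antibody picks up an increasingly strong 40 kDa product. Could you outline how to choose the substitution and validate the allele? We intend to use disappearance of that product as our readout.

First establish that the product requires FAK, because the whole mouse depends on it. DNA damage can induce FRNK, FAK's separately transcribed C-terminal region, while FAK is lost by another route. Active caspases do not exclude this, and your substitution would prevent neither event.

Give cisplatin to fibroblasts with an upstream FAK disruption that preserves FRNK's transcription unit. If the band appears, confirm by RT-PCR for FRNK's unique first exon and rethink the mouse. If it requires FAK and disappears under verified caspase inhibition, map the site in cultured cells before commissioning animals.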